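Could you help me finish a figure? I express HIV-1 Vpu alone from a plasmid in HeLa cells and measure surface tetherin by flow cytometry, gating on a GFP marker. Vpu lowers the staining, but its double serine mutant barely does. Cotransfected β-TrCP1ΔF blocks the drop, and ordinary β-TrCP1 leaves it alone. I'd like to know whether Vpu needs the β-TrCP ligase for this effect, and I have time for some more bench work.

A quick "requires β-TrCP" would count one piece of evidence twice. The mutant lacks the docking site and ΔF sits on it, so each may keep other partners away. Your full-length control might simply let go sooner.

1. Make the decisive cells by deleting both β-TrCP genes, and prepare a β-TrCP2 add-back line.
2. Transfect parental, knockout and add-back cells with empty vector, Vpu or the mutant.
3. Divide surface tetherin by the empty-vector value within each line, because receptor loss can shift the baseline. Measure total tetherin separately.
4. Confirm that Vpu can no longer degrade cotransfected CD4 in the knockout.

If Vpu becomes as weak as its mutant and add-back revives it, the motif-dependent effect needs the ligase. If Vpu still beats the mutant, that supports another role for the motif.

Should you try siRNA first, describe any remaining activity only as "persists after knockdown." Tetherin antagonism can withstand siRNA yet lose nearly all its motif-dependent component on knockout. Laboratories disagree for unknown reasons, so let your HeLa cells decide the heading.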